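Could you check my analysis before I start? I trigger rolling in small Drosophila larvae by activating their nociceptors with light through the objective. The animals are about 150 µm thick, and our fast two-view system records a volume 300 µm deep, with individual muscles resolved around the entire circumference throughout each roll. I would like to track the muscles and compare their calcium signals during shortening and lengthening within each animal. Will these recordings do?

Your volume resolves both the near and far body walls, so they will. Trouble arises when a section covers only the side facing the objective. Larvae roll toward nociceptive input, and that side is then usually contracting into the bend, leaving relaxation mostly out of sight. Your animals may still orient toward the light, but you record the muscles entering and leaving the bend together. Go ahead and track each muscle, use its length to mark shortening and lengthening, and compare ΔF/F between those periods. You need no extra rolls or different trigger.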